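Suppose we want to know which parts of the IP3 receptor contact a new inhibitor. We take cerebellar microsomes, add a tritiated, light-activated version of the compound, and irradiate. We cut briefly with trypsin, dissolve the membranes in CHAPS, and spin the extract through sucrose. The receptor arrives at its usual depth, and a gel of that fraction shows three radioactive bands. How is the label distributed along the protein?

You can't tell yet, because you have looked at only one slice of the tube. A nicked receptor may release an entire domain in detergent and hardly slow down. At fixed shape and density, sedimentation goes roughly as mass to the two-thirds power, so losing a tenth of the mass costs about 7% in speed. Your most radioactive piece could be sitting near the top.

So spin three matched gradients: uncut receptor, your digest, and a digest labeled with excess cold inhibitor. Put every fraction and the pellet on gels, and detect both protein and tritium. Identify each competed band by sequencing or mass spectrometry, since those upper fractions may contain other proteins that bind your compound.

For each receptor fragment, add up the competed counts across the tube, correcting for the portion loaded. Divide by the sum for all receptor fragments, and check that sum against the uncut receptor. Finally, label and digest purified receptor and load it straight onto a gel. Bands your peak lacks suggest shedding, though purification can change the pattern. Evidence for such losses is thin, which is why you test your own protein.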